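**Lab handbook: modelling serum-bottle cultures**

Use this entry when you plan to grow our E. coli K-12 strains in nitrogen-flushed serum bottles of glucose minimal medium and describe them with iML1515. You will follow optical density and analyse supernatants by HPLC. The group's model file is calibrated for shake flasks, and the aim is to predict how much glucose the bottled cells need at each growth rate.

1. Question the file's ATP maintenance. In NCM3722 derivatives, fitted totals reach roughly 70 mmol/gDW/h during fast aerobic growth but stay around 20 anaerobically, almost regardless of growth rate.
2. Test one fast-growing bottle, because labs' results vary. Close oxygen, fix measured growth and succinate secretion, and minimise glucose uptake.
3. If this matches measured uptake within error, keep the values for that condition, since they work.
4. Otherwise, refit to anaerobic uptake at several growth rates. Free both slope and intercept, because rescaling cannot flatten the line.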